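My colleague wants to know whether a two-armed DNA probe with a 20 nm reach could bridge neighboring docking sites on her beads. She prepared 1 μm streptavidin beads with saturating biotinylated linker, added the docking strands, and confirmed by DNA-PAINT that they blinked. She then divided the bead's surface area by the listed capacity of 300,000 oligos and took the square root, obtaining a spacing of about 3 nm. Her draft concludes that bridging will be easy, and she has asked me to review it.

Dividing area by capacity is the customary calculation, but it assumes that every nominal position holds a usable docking strand. This assembly route can leave about a thousandth as many accessible. If there were 300 sites, the spacing would be roughly 100 nm, well beyond her probe's reach. Since the evidence is limited to one bead product, she should obtain her own count before concluding either way.

I recommend astigmatic HILO movies of complete beads, with 100 ms frames. For an origami on-rate of 10⁶ M⁻¹ s⁻¹, an hour at 250 pM provides 0.9 events per site. She should isolate each bead by clustering and treat detections in consecutive frames as one event when they agree within the mean lateral uncertainty. Simulating that acquisition for different site numbers, with her imager's off-rate, gives a calibration curve that converts each bead's events into sites N. Half-movie analysis and a second concentration should preserve N, while noncomplementary strands should give few events.

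She can then recalculate spacing as √(πd²/N), where d is the bead diameter. The draft should say that this assumes evenly spread sites and an origami-equivalent count, which would be too low if binding on beads is slower.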